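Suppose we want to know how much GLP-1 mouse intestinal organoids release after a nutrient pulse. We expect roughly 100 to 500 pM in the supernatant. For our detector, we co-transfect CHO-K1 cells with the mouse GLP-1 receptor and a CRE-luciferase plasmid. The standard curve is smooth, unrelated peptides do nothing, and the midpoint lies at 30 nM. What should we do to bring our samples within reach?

First, we find out whether that midpoint belongs to the design or to the way we delivered it. Transient co-transfection can understate sensitivity by more than two orders of magnitude. The likely reason is that some cells receive a few plasmids and others a great many, which distorts receptor levels and background. Using less DNA lowers the average without making the cells alike. So we integrate the receptor before considering an amplifier.

Begin by placing the receptor, under a constitutive promoter, in a selectable Sleeping Beauty transposon. This is the part that matters most. Ideally, put the reporter in a second transposon with another marker.

Next, treat 600,000 cells for 16 hours with 500 ng receptor plasmid, 2,000 ng reporter plasmid, 250 ng transposase plasmid and 12 µg polyethyleneimine. Select for about ten days, starting from 5 µg/mL blasticidin and 2.5 µg/mL puromycin as the markers require. CHO cells may need more, so make sure an untransfected well dies.

Now assay the pool, transfecting the reporter if you left it out. Apply vehicle and 1 pM to 10 µM GLP-1 in triplicate for about 24 hours. Include co-transfected and receptor-free cells with identical reporter, medium and timing.

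Fit Y = Bottom + (Top − Bottom)/(1 + (EC50/c)^h), where c is concentration and h is the Hill slope. Confirm both plateaus, and compare log EC50 between formats over independent runs. Then ask whether our target concentrations give graded responses above the vehicle mean plus three standard deviations. Even with an EC50 of 0.9 nM and a slope of one, 100 pM yields only a tenth of the range.

If the answer is marginal, or we want a permanent line, we sort single cells and screen a few dozen clones. We amplify only if stable cells still fail. Finally, we verify the line with an antagonist, in organoid medium and across passages.

The size of this effect has little evidence behind it across receptors and hosts, which is why we run both formats together.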